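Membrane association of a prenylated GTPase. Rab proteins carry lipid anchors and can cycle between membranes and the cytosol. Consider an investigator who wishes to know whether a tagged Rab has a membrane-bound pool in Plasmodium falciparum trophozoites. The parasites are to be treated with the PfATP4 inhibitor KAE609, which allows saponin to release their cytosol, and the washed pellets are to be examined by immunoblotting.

The drug concentration determines what the pellet can reveal. Although aldolase can be undetectable after 100 nM KAE609, cytosolic protein may still be present. One cytosolic enzyme, at least, is known to escape partially at this concentration and completely at 1 µM, where the mitochondrion and apicoplast still give strong signals. A Rab band at 100 nM is therefore inadequate evidence of anchoring, and three doses should be compared.

Begin with synchronized trophozoites, about 30–34 h after invasion, grown in normal-sodium medium. Neither rings nor parasites adapted to low sodium become saponin-sensitive, so a mixed culture could contribute soluble Rab to the pellet. Test each saponin lot for drug-dependent aldolase release, since some lots fail with another PfATP4 inhibitor.

Prepare three samples of 1 × 10^7 infected cells and incubate them for 2 h with 0, 100 nM and 1 µM KAE609. Apply 0.05% saponin, collect the pellets and wash them twice with PBS. Run them beside several dilutions of the untreated pellet, and probe for the Rab, aldolase and the membrane protein EXP2.

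Read the controls first. EXP2 should remain at every dose, and aldolase should be lost only from treated samples. When aldolase remains, investigate parasite stage and the saponin before increasing the dose. In the dilutions, aldolase must stay visible at least as far as the Rab does. Otherwise its detection needs improving before an empty lane can be trusted.

Then interpret the 1 µM lane. Complete loss of the Rab indicates cytosolic behavior, even if a band was present at 100 nM. A surviving band, however much reduced, marks a candidate membrane or organellar pool. Because clean separation has not been shown for proteins in general, the location needs independent support. For a Rab retained at 1 µM, proceed to imaging with organelle markers, and establish a dose plateau before stating the bound fraction.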